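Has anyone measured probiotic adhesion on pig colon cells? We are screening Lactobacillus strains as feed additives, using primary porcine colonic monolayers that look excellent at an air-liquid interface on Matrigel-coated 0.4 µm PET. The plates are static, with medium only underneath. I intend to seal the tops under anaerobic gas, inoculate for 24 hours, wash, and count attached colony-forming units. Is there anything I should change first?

Pilot 8 µm PET with an anchored, dried collagen I film under the Matrigel. Human colonic sheets on your current membrane can largely die or detach under anaerobic air-liquid coculture, even with probiotics. If pig cells behave similarly, your wash will discard epithelium along with its bound bacteria. Don't omit the film, because cells fail to reach confluence over large pores.

1. Activate the PET with plasma (5 minutes) and 5% aqueous aminopropyltriethoxysilane (one hour). Wash, add 1% glutaraldehyde (30 minutes), and air-dry.
2. Cast 200 µL of neutralized 1 mg/mL collagen in a 12 mm mold for 30 minutes at 37 °C.
3. Unmold, dry for at least 5 hours at 40 °C, and rinse.
4. Tape onto oxygen-impermeable inserts, disinfect with 70% ethanol, dry, rinse, and apply 1% Matrigel.
5. Culture for six days submerged and four in air before sealing, maintaining growth factors.

This rests on limited human-cell evidence and may not transfer to pigs. Take both supports through the entire exposure and compare whole-membrane coverage before ranking strains.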